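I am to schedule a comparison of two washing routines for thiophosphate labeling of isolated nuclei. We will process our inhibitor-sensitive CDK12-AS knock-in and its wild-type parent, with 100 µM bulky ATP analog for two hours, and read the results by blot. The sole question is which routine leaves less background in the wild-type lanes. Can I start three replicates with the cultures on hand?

A line proven by inhibition is being used to make a signal, and those are different demands. Product can be meagre when an enzyme is scarce or its targets are already filled. Probably for one of those reasons, a CDK12 knock-in can label too faintly for substrate mapping unless given extra kinase.

That may well happen in my knock-in lanes. But the comparison rests entirely on the wild-type nuclei, which contain no engineered kinase, so faint knock-in labeling cannot change which routine wins.

I'll use the existing cultures. For each of three independent harvests, I'll split the nuclei between the routines, load equal protein, and compare the wild-type lanes on one membrane.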